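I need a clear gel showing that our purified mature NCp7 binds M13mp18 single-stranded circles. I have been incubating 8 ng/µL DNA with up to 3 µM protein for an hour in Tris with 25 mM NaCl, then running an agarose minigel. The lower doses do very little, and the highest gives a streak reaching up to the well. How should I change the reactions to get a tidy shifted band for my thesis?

Most people would add more protein and look for a slower band. That would feed the aggregation behind your streak. The tidy complex should run ahead of free DNA, because NCp7 shrinks an individual circle enough to outweigh the extra mass and lost charge.

Your DNA is about 24 µM in nucleotides (three times 8), so 3 µM protein already supplies one per eight. What needs changing most is the absolute concentration, along with the buffer.

1. Dilute both partners eightfold, giving 1 ng/µL DNA and about 0.38 µM protein. Add tubes spanning 0–0.6 µM protein.
2. Use 100 mM NaCl and 1 mM magnesium at pH 7.4, for 30 minutes at 37 °C. Low salt, missing magnesium and long incubations encourage particles to fuse.
3. Run a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, then stain.
4. Look below the free circles, allowing for any linear contaminant in the control. Expect the greatest mobility near one protein per 8–10 nucleotides, with smearing beyond.

Confirm individual compact particles by atomic force microscopy before labelling the figure.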